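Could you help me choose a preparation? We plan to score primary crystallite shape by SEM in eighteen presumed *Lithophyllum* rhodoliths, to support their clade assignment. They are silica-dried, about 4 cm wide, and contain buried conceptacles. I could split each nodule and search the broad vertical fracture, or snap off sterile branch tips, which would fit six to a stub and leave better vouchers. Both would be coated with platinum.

The two preparations expose different tissues, yet either would give a score for the whole plant. That is safe only if the character looks alike throughout. Where it doesn't, a decision about where to break the specimen can turn into a decision about its classification.

Sterile tips offer mainly perithallus, capped by meristem and epithallus. In *Lithophyllum*, perithallial crystallites often look like irregular grains, possibly through dissolution and recrystallization, and epithallial side walls show clear rhomboids only occasionally. You could call a plate-bearing plant granular and wrongly doubt its place in the Lithophylloideae.

I would split the nodules, because that lets you score the hypothallus, where the plates are clearest. If the basal layer is gone, find a buried conceptacle and look near its pore canal for prostrate cells overgrowing the roof. These form a secondary hypothallus. At boundaries between its filaments, examine the outermost wall layer for face-on rhomboids about 0.3–0.4 µm across, ignoring the radial rods and the granular lining of the lumen.

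This advice rests on few specimens, and other labs' results are mixed. Compare hypothallus with perithallus in your first few nodules before splitting the rest, confirming each shape in several cells and recording its tissue.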